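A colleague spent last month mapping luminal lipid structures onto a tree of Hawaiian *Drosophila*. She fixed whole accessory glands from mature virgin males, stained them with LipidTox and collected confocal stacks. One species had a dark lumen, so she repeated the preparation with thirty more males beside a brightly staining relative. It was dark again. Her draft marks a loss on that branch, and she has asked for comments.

The loss is premature, and the species should be coded unknown. Its gland wall may block dye even though its relative's does not, and thirty more males would share that barrier. She should puncture fixed glands, restain, check that secretion remains and image beside the opening, treating the relative likewise. Lipid-stained structures there mean the trait is present. Absence requires exposed contents that stay dark with both LipidTox and a second dye, such as LysoTracker Deep Red, and no comparable structures under differential interference contrast. Conflicting results leave it unknown.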